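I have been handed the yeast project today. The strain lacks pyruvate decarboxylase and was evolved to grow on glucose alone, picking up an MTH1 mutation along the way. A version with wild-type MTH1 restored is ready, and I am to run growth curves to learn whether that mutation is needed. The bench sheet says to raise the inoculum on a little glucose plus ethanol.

That glucose bothers me. Ethanol keeps the revertant growing, but any new mutant that handles glucose better could multiply beforehand, survive my washes, and make the MTH1 change look unnecessary. I will keep glucose out of the plates and starters, trying ethanol with glycerol to feed upper metabolism instead. Both strains get that medium, with about eight separate colonies each, before washing and five days or more on glucose. My substitute is untested, so I will compare candidates and keep whichever supports both strains, preserves the parent's phenotype, and gives the least escape.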